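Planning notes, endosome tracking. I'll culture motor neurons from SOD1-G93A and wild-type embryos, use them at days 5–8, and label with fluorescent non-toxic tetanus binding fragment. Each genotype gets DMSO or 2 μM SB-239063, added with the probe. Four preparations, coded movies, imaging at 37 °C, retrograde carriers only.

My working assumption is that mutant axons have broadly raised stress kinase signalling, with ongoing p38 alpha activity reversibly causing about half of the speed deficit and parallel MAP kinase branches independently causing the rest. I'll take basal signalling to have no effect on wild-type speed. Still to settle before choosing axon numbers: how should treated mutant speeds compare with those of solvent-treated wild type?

The comparison depends on whether SB-239063 removes the p38 alpha contribution while sparing the other branches. If it also blocked JNK or ERK signalling substantially, you could get nearly complete rescue and wrongly credit it all to p38. However, it inhibits p38 alpha at tens of nanomolar in enzyme assays, with roughly a couple of hundredfold selectivity or more over those kinases. With cellular ATP competing, 2 μM should inhibit most p38 activity and leave the parallel branches largely working. It also inhibits p38 beta, but your assumptions give that isoform no part in the deficit.

The other concern is exposure. The compound enters cells quickly, and a typical labelling period of 30 to 45 minutes should allow an effect maintained by ongoing, reversible phosphorylation to subside. Binding is reversible too, so keep the drug in the washes and imaging medium, with matched DMSO in the controls. With that done, I see little reason to expect much loss of rescue.

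On your assumptions, treated mutant carriers should recover about half of the deficit and remain slower than solvent-treated wild type, while treated wild type should be unchanged. For illustration, if wild type is 100 and mutant with DMSO is 80, expect treated mutant at about 90, or slightly below if inhibition is incomplete. Choose axon numbers to resolve that half-sized gap, both against untreated mutant and against wild type. This takes roughly four times as many independent observations as detecting the full deficit, and extra axons will only help until variation among your four preparations becomes limiting.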